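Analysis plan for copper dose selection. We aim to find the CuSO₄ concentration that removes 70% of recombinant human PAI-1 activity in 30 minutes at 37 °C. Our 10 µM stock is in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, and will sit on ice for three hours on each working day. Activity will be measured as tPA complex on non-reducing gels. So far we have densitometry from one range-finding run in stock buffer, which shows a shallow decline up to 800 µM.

We will not extrapolate from the existing run, because the ammonium sulfate that preserves PAI-1 also shields it from copper. The expected midpoint exceeds 1000 µM at 250 mM salt, compared with around 150 µM at 100 mM. These estimates rest on little replication, so we will titrate in both buffers.

The primary analysis will use the 100 mM condition. After the full hold on ice, we will mix 40 µL of stock with 60 µL of copper-containing 17 mM MOPS, giving 4 µM protein. Final copper concentrations will be zero and 5–1000 µM, with solutions corrected beforehand to pH 7.4 at 37 °C. Equimolar tPA will be added at exactly 30 minutes.

Remaining activity will be the background-subtracted complex intensity divided by that of the copper-free control incubated in the same buffer. This accounts for spontaneous loss, expected to be about a quarter. We will plot the fraction against log copper, interpolate at 0.30 and confirm that dose in a fresh run. A flat curve will prompt a check of final salt before any increase in copper.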